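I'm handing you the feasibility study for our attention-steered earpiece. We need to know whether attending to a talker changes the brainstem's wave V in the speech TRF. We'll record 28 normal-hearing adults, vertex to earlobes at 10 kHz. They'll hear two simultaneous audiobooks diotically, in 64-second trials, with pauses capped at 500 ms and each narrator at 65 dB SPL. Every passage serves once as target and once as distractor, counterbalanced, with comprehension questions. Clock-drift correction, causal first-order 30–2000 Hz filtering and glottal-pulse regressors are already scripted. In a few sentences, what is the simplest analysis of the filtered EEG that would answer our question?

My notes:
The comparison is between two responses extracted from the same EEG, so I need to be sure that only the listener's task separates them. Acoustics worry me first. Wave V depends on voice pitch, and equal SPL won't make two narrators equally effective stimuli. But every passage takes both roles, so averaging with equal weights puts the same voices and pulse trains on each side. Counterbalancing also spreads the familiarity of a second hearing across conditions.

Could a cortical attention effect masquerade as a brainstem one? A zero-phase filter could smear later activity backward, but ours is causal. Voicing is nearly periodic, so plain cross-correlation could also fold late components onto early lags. Deconvolution handles that periodicity, but it assumes that every pulse evokes the same response. Where does speech most obviously break that assumption? At pauses, because the cortex responds to a voice stopping and starting, and may do so differently for the attended voice. Balancing passages can't cancel a difference that follows attention itself.

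Reasoning only tells me that I can't assume the early lags are clean. The rest comes from a small amount of experimental data: pauses capped at 500 ms still evoke large responses, and these emerge in the TRF as a slow, attention-dependent shift spanning zero lag. Equal brainstem peaks could then sit on unequal baselines, and we might back the earpiece on a false result.

This is what I'll send back. Zero the EEG during every silence over about 490 ms in either audiobook, even while the other narrator speaks, and deconvolve the same masked data against both pulse trains. Check that the attended and ignored TRFs overlap at long negative lags. Only then compare wave V amplitude with a paired test across listeners, reporting its confidence interval.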